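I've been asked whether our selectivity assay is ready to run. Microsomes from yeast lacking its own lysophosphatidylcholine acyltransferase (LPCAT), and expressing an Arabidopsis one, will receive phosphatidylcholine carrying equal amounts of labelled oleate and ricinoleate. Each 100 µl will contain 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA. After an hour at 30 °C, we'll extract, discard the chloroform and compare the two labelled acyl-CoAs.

The obvious worry is competition from the host's LPCAT, but this strain has none.

What bothers me is that we compare two products after leaving them among active enzymes. Anything still able to react drains into later forms, and identical handling doesn't guarantee identical losses. Broad metabolite profiling can show the cofactor NADP rising when it really falls, probably because it decays unequally in the groups' extracts.

Here the products are the acyl-CoAs, and the yeast's thioesterases turn them into free acids, which enter the very layer we throw away. Which suffers more is something I have to look up, and it is the ricinoleoyl ester. We would report a preference for oleate, although plant LPCATs remove ricinoleate three to six times faster.

So the plan isn't ready. Ricinoleoyl-CoA is hydrolysed about five times faster than oleoyl-CoA even without albumin, and albumin shields only oleoyl-CoA effectively. The unlabelled pool won't stop nearly all of it becoming free acid. I'll count each free acid from the chloroform by thin-layer chromatography, then wash and saponify the aqueous phase with its protein and count those fatty acids too. Selectivity will come from the sums, less empty-vector counts. Because phospholipases also make free acid, I'll add a control with the CoA scavenger DTNB in excess over thiols, which should all but abolish CoA-dependent release.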